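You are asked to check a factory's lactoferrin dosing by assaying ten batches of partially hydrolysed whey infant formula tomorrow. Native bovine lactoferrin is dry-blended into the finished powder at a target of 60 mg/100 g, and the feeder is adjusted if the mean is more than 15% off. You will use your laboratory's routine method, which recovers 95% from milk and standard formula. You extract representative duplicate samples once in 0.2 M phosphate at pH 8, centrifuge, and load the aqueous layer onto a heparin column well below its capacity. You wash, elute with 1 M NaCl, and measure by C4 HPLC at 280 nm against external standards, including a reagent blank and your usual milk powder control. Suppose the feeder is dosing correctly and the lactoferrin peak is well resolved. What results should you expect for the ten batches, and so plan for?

A correct dose at 95% recovery would read 57 mg/100 g, and the feeder gets adjusted below 51. Recovery therefore has to slip only about ten points for me to blame a sound machine. My 95% comes from products with intact protein, so how much of it carries over to a hydrolysate?

The lactoferrin goes in after hydrolysis and drying, so it escapes the processing heat, and the proteases should have been inactivated well before it arrives. Dry blends can be patchy, but representative duplicates from ten batches will average out most of that. Peptides might compete for heparin, though spare capacity and strong phosphate make that a small concern. With a resolved peak, I can trust the HPLC to measure what reaches it.

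I am less sure that the lactoferrin will all reach it. Partial hydrolysis exposes hydrophobic stretches of whey protein and leaves many acidic fragments, which can aggregate. Lactoferrin carries strongly positive patches and readily associates with acidic proteins, and it meets these fragments as soon as I wet the powder. The phosphate will weaken charge attraction, but it cannot be relied on to break hydrophobic contacts. Anything held in insoluble aggregates goes into the pellet, which I discard after one extraction, while soluble complexes may pass through the column.

Both losses lower the result, and both would recur in every batch of the same recipe. If recovery fell to 75%, for illustration, I would see about 45 mg/100 g with close duplicates, a clean blank and a passing milk control, since that control contains no hydrolysate. Correcting the feeder would then overdose the product by a third.

I expect ten results clustered below 57, quite possibly below 51, though I am much surer of the direction than the size, and laboratories' recoveries from partially hydrolysed formula differ widely. Tomorrow I will also blend a known amount of the factory's lactoferrin into a portion of this formula and carry it through the whole extraction. A low mean will not justify touching the feeder until I have that recovery.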